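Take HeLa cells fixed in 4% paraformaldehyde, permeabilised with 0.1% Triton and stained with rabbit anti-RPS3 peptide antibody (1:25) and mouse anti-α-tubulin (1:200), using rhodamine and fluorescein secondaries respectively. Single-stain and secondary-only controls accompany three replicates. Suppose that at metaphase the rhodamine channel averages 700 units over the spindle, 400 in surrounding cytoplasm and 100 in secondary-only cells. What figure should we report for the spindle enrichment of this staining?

In indirect immunofluorescence, the measured intensity is the signal from bound primary antibody plus a background from autofluorescence, the detector and stray secondary antibody. The secondary-only cells put that background at 100 units, so we subtract it from both regions before taking a ratio. This leaves 600 units over the spindle and 300 in the cytoplasm. The single-stain controls let us check that fluorescein is not leaking into the rhodamine channel.

We might wonder whether the peptide antibody also recognises α-tubulin, which these controls would not reveal. That would bear on a claim that RPS3 protein itself sits on the spindle. Here we are measuring how the staining is distributed, and that ratio is the same whichever molecule the antibody binds.

We should report a 2.0-fold enrichment of anti-RPS3 staining on the metaphase spindle over surrounding cytoplasm, calculated as (700 − 100)/(400 − 100). We calculate it for each cell and give the mean and spread across the three replicates.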